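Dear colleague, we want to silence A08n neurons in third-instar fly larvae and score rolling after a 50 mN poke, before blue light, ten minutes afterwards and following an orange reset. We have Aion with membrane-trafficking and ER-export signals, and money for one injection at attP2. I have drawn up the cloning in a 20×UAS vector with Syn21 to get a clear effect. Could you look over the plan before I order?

A before-and-after comparison only works if the larvae start out normal. Your trafficking signals reduce the expression needed, and with this opsin 20×UAS can impair nociception before any activating light, whereas 5×UAS can silence adequately. Clone into pUAST-attB, which has 5×UAS, keep attP2, and omit Syn21 as a precaution. Then compare dark-reared, retinal-fed larvae with parental and no-retinal controls. Do this first, because an impaired line can still respond to light. The evidence is limited to one circuit, so go stronger if your baseline is normal but silencing proves inadequate.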